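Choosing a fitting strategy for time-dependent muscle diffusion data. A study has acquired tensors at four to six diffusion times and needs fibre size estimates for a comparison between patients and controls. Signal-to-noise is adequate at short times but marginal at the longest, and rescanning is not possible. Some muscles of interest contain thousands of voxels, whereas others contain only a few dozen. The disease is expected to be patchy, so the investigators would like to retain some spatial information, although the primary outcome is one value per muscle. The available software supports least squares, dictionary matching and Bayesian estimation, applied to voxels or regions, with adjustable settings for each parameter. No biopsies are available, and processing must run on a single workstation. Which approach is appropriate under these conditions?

I would fit one curve per muscle by constrained least squares for the primary outcome, and use voxelwise dictionary matching for secondary maps. Pooling stabilises the noisy longest time and the small muscles, and both methods run easily on a workstation.

Denoise, correct for Rician bias and register before fitting tensors, because averaging will not remove the noise floor. Exclude fascia and heavily fat-replaced voxels, then take each muscle's median radial diffusivity at each time. Fit the random permeable barrier model, weighting each point by its inverse variance so that the longest time contributes without dominating. Use the same diffusion times for everyone if you can.

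Four to six noisy points rarely support three free parameters, so fix free diffusivity to a fraction of each muscle's axial diffusivity, averaged over reliable times above 50 ms. The full axial value is probably too high, which makes fibres look smaller. Calibrate the fraction by fitting all three parameters to curves from large regions. Expect about 0.9 in healthy legs, but check patients separately. Then fit only the barrier strength, zeta, and the characteristic time, tau, with several starting points and broad bounds shared by both groups. Bootstrap in spatial blocks for uncertainty, and report how often fits reach a bound.

For the maps, also constrain tau around the regional estimates. Leave permeability uninterpreted, as it then mostly reflects your constraints. In large muscles, summarise patchiness with the interquartile range or a few predefined segments, remembering that lower signal-to-noise also widens the spread. For muscles with a few dozen voxels, report only the regional value.

Bayesian estimation is the better choice if many regional fits hit bounds or have very wide intervals despite that calibration. It is cheap at regional level, although you should check that a wider prior gives the same conclusion. Running it voxelwise is worthwhile mainly if you need uncertainty for individual patches.

Even random parameters give realistic sizes, so before comparing groups, simulate known sizes at your noise level and lock the settings. Then repeat the comparison without the longest time and with free diffusivity shifted by 10% either way. Without biopsies, call the result apparent fibre size. If it proves unstable, fall back on radial diffusivity at the longest reliable time.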